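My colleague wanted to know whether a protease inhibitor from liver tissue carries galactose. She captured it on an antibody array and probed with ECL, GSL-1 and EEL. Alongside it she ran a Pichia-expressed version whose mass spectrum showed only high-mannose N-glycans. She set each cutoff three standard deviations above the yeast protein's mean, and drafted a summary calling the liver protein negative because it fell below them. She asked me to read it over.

The negative call is not yet supported, because she never established that her control is negative. All three lectins can bind high-mannose yeast protein, and ECL and GSL-1 can respond more strongly to it than to a galactosylated form. Her cutoffs may be hiding a real positive. Experience across labs is mixed, so she should first check her yeast wells against buffer-only spots.

The main repair is to make controls from the liver protein itself. She should use β1-4-galactosidase for ECL and α-galactosidase plus α-N-acetylgalactosaminidase for GSL-1. PNGase F can serve for any of the three if the ligands are N-linked. She needs a mock digest, independent proof of removal and equal capture, at inputs where signal still rises.

Each cutoff becomes the mean plus three standard deviations of replicate digested wells, after investigating any that sit well above buffer. Positives must exceed it and lose signal on digestion. Binding by microvirin, ConA or GNL makes the signals ambiguous, and assigning galactose requires galactosidase sensitivity or mass spectrometry.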